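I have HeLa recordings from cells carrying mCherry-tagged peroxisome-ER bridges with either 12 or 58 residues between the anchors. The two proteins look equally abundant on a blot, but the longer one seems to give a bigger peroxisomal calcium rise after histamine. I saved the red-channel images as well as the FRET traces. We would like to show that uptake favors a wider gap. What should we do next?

Start with those red images. A blot cannot tell you whether the short bridge reaches peroxisomes poorly or the long one gathers them beside the nucleus. Either could imitate a spacing effect.

1. Measure each cell's fraction of mCherry on peroxisomes and their distance from the nucleus. Compare cells with similar peroxisomal intensity and position. This precaution is unvalidated, so show matched and unmatched results.

2. Repeat with both bridges and a non-bridging construct, each with control or ACBD5 siRNA. Native tethering can disguise how differently they restore uptake. Deliver siRNA three days before recording and plasmids one day before, then verify protein loss and increased resting motility.

3. Apply 100 µM histamine without external calcium, allow recovery, and restore 1 mM calcium. Knockdown should mainly weaken the first response.

4. Extract resting ratio, peak and rise for peroxisomal and cytosolic sensors. Fit construct, knockdown and their interaction across independent transfections.

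Claim a gap effect only if electron microscopy confirms different widths with similar contact extent, and targeting, position and cytosolic signals also agree.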